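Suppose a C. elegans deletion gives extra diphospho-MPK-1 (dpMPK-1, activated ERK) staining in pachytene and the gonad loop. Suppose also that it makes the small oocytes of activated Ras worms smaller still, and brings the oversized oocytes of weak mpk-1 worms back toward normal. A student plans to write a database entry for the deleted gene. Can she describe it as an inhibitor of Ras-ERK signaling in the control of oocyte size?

Begin with what produces each observation. The antibody binds phosphorylated MPK-1, so brightness reflects the local balance of phosphate addition and removal. Oocyte size depends on further things, including where the kinase is active and how its targets respond. Brighter staining therefore need not mean greater output.

The two do come apart. Losing rskn-1 adds dpMPK-1 in the loop, yet suppresses the small oocytes of activated Ras at 25 °C and enlarges weak mpk-1 oocytes at 20 °C. A proposed biochemical role cannot supply the direction either, as labs disagree over what losing the putative phosphatase LIP-1 does to germline signaling.

Now derive what losing an inhibitor should do. It should worsen the effects of excess signaling and relieve those of a shortage. Hence one scores staining by region, crosses into both backgrounds at both temperatures, and lets the crosses decide any conflict about the output measured.

This deletion already meets both predictions, since it enhances activated Ras and suppresses weak mpk-1. Both crosses agree with the staining. She should enter the gene as an inhibitor of Ras-ERK control of oocyte size.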